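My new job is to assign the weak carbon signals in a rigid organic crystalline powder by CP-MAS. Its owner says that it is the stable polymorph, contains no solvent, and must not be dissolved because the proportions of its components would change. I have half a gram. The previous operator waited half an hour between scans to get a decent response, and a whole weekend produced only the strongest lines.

Those waits suggest a proton T1 above 1000 s. Four weekends would only double my signal-to-noise, so I need faster relaxation.

My instinct is to grind lightly and add nothing, since I would hardly expect a dry salt to affect crystal interiors. Yet hard milling with copper(II) chloride can pull T1 down to around a second, probably because spin diffusion links interior protons to the copper. That is worth roughly thirtyfold in sensitivity.

I will set some powder aside, then weigh 1.6 moles of anhydrous CuCl2 per 98.4 moles of sample and ball-mill dry for half an hour at 30 Hz.

The recipe is not known to be general, so I need diffraction before and after. If lines move, new ones emerge or a halo develops, I will retry more mildly on fresh material.

Next I will measure saturation recovery on a logarithmic grid from 0.01 to 30 s, with several far longer points for any sluggish fraction, and acquire at 1.3 × T1. Any populations I extract will still need independent confirmation on undoped material.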